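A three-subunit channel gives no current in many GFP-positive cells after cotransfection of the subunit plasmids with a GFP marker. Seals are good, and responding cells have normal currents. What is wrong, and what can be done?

Most likely the silent cells express too little of at least one subunit. Even premixed plasmids aren't always expressed together, since uptake doesn't guarantee expression, so with four plasmids many green cells can lack a subunit. Good seals and normal currents in responders suggest that the constructs and recording conditions are sound.

I would try these in order:

1. Link the markers to the subunits. Drop the separate GFP, put a different IRES-driven color behind each subunit, and patch triple positives, setting thresholds with transfections lacking one plasmid each. With only two colors, put two subunits on one plasmid.
2. While you clone, make GFP the limiting plasmid, which may improve the odds. Start at 1:1:1:0.2, with about 1 to 2 µg total DNA per 35 mm dish, and premix before adding reagent. More DNA may only add toxicity.
3. Patch moderately bright, healthy cells at about 48 hours, since assembly and trafficking can lag behind GFP. If expressing cells are dying, record earlier or culture with a washable channel blocker.
4. Check for a weak subunit. Double each plasmid in turn at constant total DNA, and remake any suspect prep.

Co-expression varies with cells and method, so note colors and brightness before patching about 20 cells. Failures mainly among cells dim or negative for one color confirm the diagnosis, while silent, bright triple positives point toward subunit imbalance or trafficking. For the latter, try a night at 30°C.

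If it remains unreliable, use one vector carrying all three subunits or make a stable line. Check gating if you use 2A linkers, which leave extra residues.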